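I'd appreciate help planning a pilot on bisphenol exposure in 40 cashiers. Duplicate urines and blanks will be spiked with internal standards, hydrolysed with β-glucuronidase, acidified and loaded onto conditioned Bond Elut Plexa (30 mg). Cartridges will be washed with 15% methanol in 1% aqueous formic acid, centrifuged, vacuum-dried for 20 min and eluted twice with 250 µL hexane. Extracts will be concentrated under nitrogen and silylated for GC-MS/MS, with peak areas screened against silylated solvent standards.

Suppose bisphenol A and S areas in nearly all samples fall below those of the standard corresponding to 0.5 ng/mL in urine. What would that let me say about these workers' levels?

Let's follow the bisphenols through the cartridge. After hydrolysis and acidification, both are neutral and should bind well to Plexa. We might worry about losing the more polar bisphenol S in the wash, but acidic 15% methanol is weak on this polymer and is unlikely to remove most of it.

Then we dry the bed and add hexane. Bisphenol A has two phenolic hydroxyls, and bisphenol S has those plus a very polar sulfone. Both dissolve poorly in hexane, which offers no hydrogen bonding and competes badly with an aromatic sorbent. We should expect most of the A and essentially all of the S to stay on the cartridge. Could the small volume be the trouble? With a suitable solvent, 500 µL is several bed volumes and is workable for 30 mg, whereas more hexane is unlikely to rescue us.

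Now we compare those extracts with solvent standards that never passed through a cartridge. If recovery were 5%, for illustration, urine containing 5 ng/mL would look like 0.25 ng/mL. Duplicates would agree and blanks would look clean. Our warning would be the internal standards, which, if they are labelled analogues, would also be faint or absent. Ratios can correct moderate losses, but cannot rescue peaks lost in the noise.

So we could say nothing reliable about these workers' levels, including that they are below 0.5 ng/mL. The likeliest reading is failed elution. We should elute with methanol, or validate ethyl acetate, and dry thoroughly before silylating. Before using the study samples, let's compare pooled urine spiked before and after extraction, confirm that a 0.5 ng/mL addition is measurable, and calibrate with internal standard ratios through the whole procedure.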